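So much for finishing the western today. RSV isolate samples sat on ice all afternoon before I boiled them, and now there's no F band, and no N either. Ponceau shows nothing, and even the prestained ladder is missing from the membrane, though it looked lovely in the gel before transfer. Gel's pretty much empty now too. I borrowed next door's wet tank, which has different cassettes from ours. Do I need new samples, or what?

You probably don't need new samples. The transfer almost certainly ran backwards, which is easily done with unfamiliar cassettes. An afternoon on ice rarely matters much for a western and can't explain the missing ladder.

1. If you still have the filter papers, look for ladder colour. Colour on the paper behind the gel confirms reversal. Colour beyond the membrane suggests overtransfer and calls for a shorter run, though that usually leaves some large markers on the membrane.
2. Rerun the leftover boiled samples. Freeze them at -20°C tonight, then warm to redissolve the SDS and spin before loading. You only need more if no sample or lysate remains.
3. Build the stack from the negative side as sponge, paper, gel, membrane, paper, sponge. Follow the actual electrodes rather than the cassette colours, and check the leads at the power supply. If using PVDF, wet it in methanol first, since unwetted PVDF can also come out blank.
4. Transfer a mini gel at about 100 V for an hour in cold Tris-glycine buffer with 20% methanol and an ice pack, or use next door's usual settings.
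5. Check the ladder and Ponceau before blocking.

If sample is scarce, put a membrane on each side of the gel, so you catch the protein whichever way it goes.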